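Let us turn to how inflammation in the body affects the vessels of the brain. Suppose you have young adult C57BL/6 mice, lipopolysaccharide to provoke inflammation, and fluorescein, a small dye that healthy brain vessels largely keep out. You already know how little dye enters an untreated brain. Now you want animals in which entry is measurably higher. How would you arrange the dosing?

Many of you will propose one injection, made larger until it works. That assumes the barrier opens well before the dose becomes lethal, and here it may not. Expect hardly any extra dye after one evening dose of 3 mg/kg. At 5 mg/kg, you may get some leak, but you may also lose mice.

So lower the dose and give it twice. Inject 2 mg/kg intraperitoneally at ZT13, meaning one hour into the dark half of a 12-hour light/dark cycle, and do it again the next evening. This can produce steady leak with almost no deaths. Keep to that hour, because morning injections do little in cortex or hippocampus.

Twenty-four hours after the second injection, give fluorescein, allow 45 minutes, and collect serum and perfused brain under anesthesia. Divide dye per gram of brain by dye per microliter of serum.

Remember that the support comes from small groups of young males, and other laboratories have had mixed results. Verify survival and leak against time-matched controls on a small scale first.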